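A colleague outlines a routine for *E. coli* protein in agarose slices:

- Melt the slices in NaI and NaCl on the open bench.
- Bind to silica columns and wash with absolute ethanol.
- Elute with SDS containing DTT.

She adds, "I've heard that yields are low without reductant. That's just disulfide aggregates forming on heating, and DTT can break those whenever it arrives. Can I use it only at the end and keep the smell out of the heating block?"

The shortcut rests on an unproven explanation. Thiol in the dissolving buffer does substantially improve recovery, probably by allowing more bound protein to elute. Oxidative crosslinking is one possible reason. Another is that the thiol quenches iodine formed in hot iodide, preventing damage that a final dose might not undo.

Recovery stays low when DTT is supplied only in a urea eluent, but that eluent also lacks SDS, so it does not decide your case.

To find out, split a sample into four. Leave one part without reductant, and give the others 1% DTT before melting, after melting and cooling, or in the eluent alone. Rinse all with absolute ethanol and use 0.1% SDS in 20 mM Tris-HCl, pH 8.0, for every elution. Run the fractions against the input. If eluent-only addition matches early addition and both beat the untreated part, take your shortcut. If only early addition helps, protection during melting matters.

Meanwhile, move the block into the hood and melt your slices in 5 M NaI and 1 M NaCl containing 1% DTT.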